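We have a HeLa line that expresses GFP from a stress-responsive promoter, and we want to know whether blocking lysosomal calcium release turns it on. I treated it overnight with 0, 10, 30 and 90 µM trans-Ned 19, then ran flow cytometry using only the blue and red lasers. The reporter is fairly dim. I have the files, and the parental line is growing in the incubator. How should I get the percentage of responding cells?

A quick percentage from a vehicle gate could count drug fluorescence as a stress response. Trans-Ned 19 can appear in the GFP detector with no UV laser running, producing a repeatable rise with dose, and dim reporters are especially vulnerable. Repeat the run with parental cells treated overnight at 0, 10, 30 and 90 µM, matching washes and instrument settings. Take each parental sample's 99.5th percentile as the threshold for reporter cells at that concentration alone. Until you have those four gates, consider any modest increase in your existing files unresolved.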